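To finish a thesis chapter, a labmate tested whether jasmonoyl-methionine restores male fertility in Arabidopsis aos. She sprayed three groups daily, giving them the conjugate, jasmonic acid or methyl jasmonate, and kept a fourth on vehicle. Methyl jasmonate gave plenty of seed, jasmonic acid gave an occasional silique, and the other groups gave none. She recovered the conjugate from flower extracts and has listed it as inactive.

Jasmonic acid barely worked, although aos can turn it into active hormone. That hints that nonvolatile compounds reach these anthers poorly. Sprayed JA-Ile, the hormone itself, generally fares worse still, and she never included it. Neither methyl jasmonate's success nor recovery from whole flowers shows that a conjugate arrived where it was needed.

She should relabel the result inconclusive and test 500 µM JA-Ile on the same schedule. If it fails, she needs a route by which it reproducibly rescues, possibly application inside buds, before judging her candidate by that route.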